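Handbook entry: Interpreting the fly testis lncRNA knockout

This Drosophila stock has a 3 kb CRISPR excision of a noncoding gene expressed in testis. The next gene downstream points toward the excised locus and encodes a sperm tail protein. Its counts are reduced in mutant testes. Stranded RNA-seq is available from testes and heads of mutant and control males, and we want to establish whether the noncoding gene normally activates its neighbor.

1. View unique testis reads on each strand, in both stocks, across both flanking genes. Zoom in on weak signal. Excision can remove terminators, letting surviving promoters transcribe against the neighbor and possibly suppress it, which gene totals conceal.

2. Mark real transcript boundaries in controls, because unannotated starts may lie outside the excision. Trace transcripts that lose their ends, on either strand, to see whether they reach a neighbor.

3. Test stranded counts from promoter to first breakpoint and from second breakpoint to neighbor, since both stocks share this DNA. Express abundance as reads per kilobase per million mapped reads.

4. Assemble mutant reads de novo and run strand-specific RT-PCR across the junction to establish continuity.

5. Check heads, because a change where the promoter is silent needs another explanation.

6. If an extension reaches the neighbor, report an allele effect with normal function unresolved. Evidence that such extensions cause the change is thin, so test it by reinserting a terminator. If good coverage shows none, RNA, transcription, and DNA effects still need distinguishing.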